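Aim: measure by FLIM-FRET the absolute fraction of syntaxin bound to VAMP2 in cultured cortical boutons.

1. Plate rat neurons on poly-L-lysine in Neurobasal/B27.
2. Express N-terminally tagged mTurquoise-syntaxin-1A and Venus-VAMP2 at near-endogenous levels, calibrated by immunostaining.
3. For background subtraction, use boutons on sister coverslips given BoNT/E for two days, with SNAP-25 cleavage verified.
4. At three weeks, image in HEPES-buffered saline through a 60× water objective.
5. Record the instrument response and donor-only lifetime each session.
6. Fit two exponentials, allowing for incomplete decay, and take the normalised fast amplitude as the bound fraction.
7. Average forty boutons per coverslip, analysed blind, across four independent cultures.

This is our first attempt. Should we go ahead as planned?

Treating the fast amplitude as a bound fraction works best for a compact pair in which every bound donor has a fluorescent acceptor nearby. Your instrument response, donor reference and incomplete-decay correction should handle the main fitting problems, and mTurquoise decays simply enough to be a suitable donor. The doubts concern the molecules.

Syntaxin's N-terminus is separated from its SNARE motif by the Habc domain and flexible linkers. In an assembled complex, the fluorophores could often lie well beyond the Förster distance of roughly 5 to 6 nm, so bound syntaxin would appear free. Moving both tags to the C-termini is no easy remedy, since Venus would be quenched inside acidic vesicles and the signal would favour complexes after fusion.

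These neurons also retain their own VAMP2. If tagged and native proteins are equally abundant, roughly half the complexes would lack an acceptor, even before allowing for immature Venus. Immunostaining cannot tell you how well the two forms compete or how many complexes transfer energy. The amplitude could therefore greatly underestimate binding, while crowding could add transfer between unbound neighbours.

BoNT/E does not provide a clean zero. Cleaving SNAP-25 blocks release but need not abolish partial assembly or direct syntaxin–VAMP2 contact. Prolonged cleavage can also cause degeneration in cultured central neurons, which need SNAP-25 for survival. After two days you risk subtracting real binding measured in deteriorating boutons, and verifying cleavage would reveal neither problem.

I would not proceed as written, and I am confident that this design cannot support an absolute fraction. I would make two changes. First, replace the toxin background with an assembly-defective Venus-VAMP2 that matches the normal construct in bouton targeting and abundance. Second, treat the amplitude as a relative index of association, proceeding to the full series only if an initial culture clearly separates the normal construct from that control.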